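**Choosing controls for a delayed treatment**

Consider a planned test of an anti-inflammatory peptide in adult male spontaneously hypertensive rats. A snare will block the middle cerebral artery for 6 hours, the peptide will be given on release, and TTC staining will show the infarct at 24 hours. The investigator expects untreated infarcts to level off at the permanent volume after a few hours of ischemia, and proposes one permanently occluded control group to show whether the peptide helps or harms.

The leveling off is real but misleading. Release at 2 to 4 hours gives about the permanent volume, whereas release at 6 hours gives about 1.5 times as much, along with greater swelling. Against permanent controls, an inert peptide would seem harmful, and one that removed a third of the infarct would seem useless.

The design therefore needs a vehicle group released at 6 hours, in addition to the permanent and peptide groups. Allocate animals at random, give the permanent group a sham release, and confirm reflow visually in the others. Assess all brains blind, 24 hours from the onset of occlusion.

Because laboratories do not all obtain the same result, use the two untreated groups to check the overshoot locally. If it is absent despite good reflow, later plans need not allow for it. If it is present, examine further animals at 7 days or beyond before concluding that more tissue dies. In either case, take the peptide's effect to be its difference from vehicle animals released at the same hour.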